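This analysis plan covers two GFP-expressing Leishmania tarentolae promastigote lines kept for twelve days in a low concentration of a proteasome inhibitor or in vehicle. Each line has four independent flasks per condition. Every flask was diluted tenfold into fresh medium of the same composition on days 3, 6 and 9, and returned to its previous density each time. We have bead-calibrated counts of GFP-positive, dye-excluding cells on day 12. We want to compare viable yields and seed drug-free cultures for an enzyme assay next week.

Most people would compare the viable counts and seed the new flasks from them, and that is the right approach here.

Staining becomes a poor guide to recovery when treatment leaves cells arrested. Such cells can retain their membranes and GFP without ever dividing again, so the fraction of cultures that regrow must be measured for each line and schedule. These flasks, however, made up three successive tenfold dilutions in the drug. That amounts to about ten doublings, and any original cells that never divided have been diluted a thousandfold. The counts describe growing populations.

The analysis will proceed as follows.

1. We will exclude debris and doublets, then set the fluorescence gates with unstained, GFP-negative and heat-killed controls. The same gates will apply across treatments.
2. We will calculate viable cells per millilitre as viable events divided by bead events, multiplied by the bead concentration in the tube and the sample dilution factor.
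3. We will report absolute counts for every flask, along with each line's ratio of treated to vehicle yield. Showing both keeps baseline differences visible.
4. We will fit log counts with terms for line, treatment and their interaction, using the flask as the replicate. The interaction and its 95% confidence interval will show whether the inhibitor affects the lines differently.
5. We will wash the cells, recount them, and calculate each inoculum volume as the desired density times the final volume, divided by the measured viable density.
6. We will seed the number of flasks that the enzyme assay requires, plus the usual spare for contamination, and check density before harvesting.

No separate recovery pilot or large surplus of flasks is needed, because continued division is already established. The conclusions will apply to this concentration and schedule, and we would revisit the plan for a dose that halted growth.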